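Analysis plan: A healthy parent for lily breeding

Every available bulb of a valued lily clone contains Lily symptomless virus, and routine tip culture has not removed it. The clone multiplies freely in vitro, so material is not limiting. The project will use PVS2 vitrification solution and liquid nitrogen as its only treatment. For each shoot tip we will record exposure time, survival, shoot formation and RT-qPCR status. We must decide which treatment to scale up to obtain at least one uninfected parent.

**Selection rule.** We will advance the prolonged exposure at which about 3–5% of frozen tips develop organized shoots. Survival alone will not count. Maximizing regrowth would probably favor conditions that also spare infected cells near the meristem. Short exposures will be ineligible even if regrowth is equally poor, because underprotection is not expected to clear a persistent virus. Neither is mild overexposure, or any exposure without freezing.

**Pilot.** We will begin with 120, 135 and 150 minutes at 22°C, each followed by an hour in liquid nitrogen. If none meets the target, we will move the range in 15-minute steps, since regrowth can fall abruptly.

**Sample size.** With regrowth fraction r and clean fraction c, a 95% chance of success takes ln(0.05)/ln(1−rc) tips. Assumed values of 0.04 and 0.3 require about 250, and we will treat 350.

**Endpoint.** A plant qualifies if RT-qPCR is negative at three months and following three additional months in the greenhouse. The selection rule is borrowed from scant potato evidence, so it remains provisional in lily until plants qualify.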